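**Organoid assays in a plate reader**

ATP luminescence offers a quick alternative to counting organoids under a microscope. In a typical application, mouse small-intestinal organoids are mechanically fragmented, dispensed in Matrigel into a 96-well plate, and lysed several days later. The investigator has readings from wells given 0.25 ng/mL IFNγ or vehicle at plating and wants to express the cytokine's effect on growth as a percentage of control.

An endpoint ATP signal reflects both how many fragments established and how much they subsequently grew. IFNγ can lower the first quantity, even at 0.25 ng/mL, when it meets newly disrupted tissue. The same concentration spares establishment after 90 minutes of recovery. Dosing at plating can thus produce dim wells that are mistaken for slow growth. Expressing the signal as a percentage of control retains the error, because control fragments never face injury and cytokine together.

Fill the entire plate with cytokine-free medium and allow a uniform recovery of at least 90 minutes. Dosing the next day is usually easiest. Image the wells for a starting count, apply IFNγ or vehicle, and renew it after two days. End exposure at about four days, as a fifth can reduce Lgr5-positive stem cells. Image again before lysis, then divide background-subtracted treated luminescence by the corresponding vehicle value.

The recovery interval rests on limited evidence. Check it in each line by running immediate and delayed dosing side by side, each with its own vehicle wells.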